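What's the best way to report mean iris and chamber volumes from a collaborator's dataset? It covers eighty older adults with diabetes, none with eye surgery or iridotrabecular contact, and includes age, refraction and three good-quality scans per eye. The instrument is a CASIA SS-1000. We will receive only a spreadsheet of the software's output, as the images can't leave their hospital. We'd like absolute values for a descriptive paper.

Accepted answer: Each of those numbers rests on a machine's decision about where one tissue stops and another starts. When an edge is hard to see, the machine tends to make the same mistake on every attempt. Averaging deals with scatter but leaves that mistake untouched.

For the iris, the difficult edges are at the root, where pigment probably starves the image of light, and at the pupil, where tissue blends with the lens. The outlines tend to fall inside both. Your three readings may agree closely, and you would still publish irises that are too small.

Expect the iris figures to be low by 7-10% even with good-quality scans, and the chamber figures high by about 1%. Ideally, someone at the hospital would correct the outlines and recompute. Failing that, confirm that their software is comparable to the SS-1000 software for which these offsets are known, then add about 3-3.5 µL to the iris and subtract about 1% from the chamber. Show the raw values too, and label the adjusted ones as estimates. Because eyes vary, repeat any downstream calculation with iris corrections from 0 to 8 µL. If the software isn't comparable, ask them to hand-correct a subset, and use the paired differences as your offset.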